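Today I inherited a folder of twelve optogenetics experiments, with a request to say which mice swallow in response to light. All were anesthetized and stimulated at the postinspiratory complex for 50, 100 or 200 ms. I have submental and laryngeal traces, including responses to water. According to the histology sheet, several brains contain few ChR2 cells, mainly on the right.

First I'll check which channel peaks earlier whenever both fire. I'd have guessed that poorly labeled mice would lose the submental burst, but patchy expression can recruit both groups backwards, so counting pairs could credit them with false swallows.

Then I'll plot burst length against pulse length by mouse and pattern. Larynx-first pairs that stay within the light and grow with it get their own "atypical" column. Only submental-first events of steady length that outlast short pulses count as swallows. Evidence for the reversal is slim, so I'll test my rules on the water traces.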